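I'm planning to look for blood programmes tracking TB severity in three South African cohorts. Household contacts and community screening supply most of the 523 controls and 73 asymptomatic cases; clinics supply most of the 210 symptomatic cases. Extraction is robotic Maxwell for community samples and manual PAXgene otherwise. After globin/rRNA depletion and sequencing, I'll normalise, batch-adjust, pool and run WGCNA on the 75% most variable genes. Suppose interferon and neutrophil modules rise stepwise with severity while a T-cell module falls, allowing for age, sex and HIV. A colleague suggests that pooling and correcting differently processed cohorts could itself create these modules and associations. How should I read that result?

I first ask what processing does to blood RNA. Stabilisation lyses the cells and largely freezes expression, but magnetic beads and silica columns can differ in their recovery of short transcripts and residual DNA. Depletion varies in efficiency and removes some unintended transcripts. These effects can create modules, and manual extraction is associated with symptomatic disease here. However, they mostly follow length, GC content and abundance. To explain my result, they would have to raise interferon and neutrophil genes selectively while lowering T-cell genes, which seems unlikely.

The design also helps. Controls and asymptomatic cases both come largely from household and community recruitment, so a clinic processing offset would not readily produce the first step of the gradient.

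Then I consider the correction itself. Because the clinic cohort is mostly symptomatic, removing cohort means would remove real disease signal and tend to flatten the trend. Protecting severity during correction can overstate significance in an unbalanced design, but is unlikely to invent these particular programmes, which fit established TB biology.

I would read the result as a real association of greater severity with more interferon and neutrophil signal and less T-cell signal, partly reflecting blood cell proportions. I would hold the size of the symptomatic step more loosely than its direction. To answer my colleague, I would show module preservation and case-control differences within each cohort before correction, expecting both to hold.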